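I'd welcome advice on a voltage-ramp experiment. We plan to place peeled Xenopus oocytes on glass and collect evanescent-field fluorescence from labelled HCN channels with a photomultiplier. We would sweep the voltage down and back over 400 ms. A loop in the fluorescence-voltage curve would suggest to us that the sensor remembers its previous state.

A loop can also arise because membrane resting on bare glass charges slowly and trails your command in both directions. Give the glass 30 minutes in polyethylenimine of molecular weight about 750,000, at roughly 8.6 mg/mL in saline, and rinse extensively. This greatly accelerates the underside's clamp while permitting evanescent imaging. It is established for long steps, so check your quicker protocol by recording di-8-ANEPPS responses to steps and ramps on coated and bare glass. Lengthen the ramp until the dye shows negligible lag on the coating, and only then attribute a remaining loop to the channels.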